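How much can size tell us about identity? When plasma is sorted by size, an oligonucleotide drug bearing a fatty acid emerges where albumin does. Removing albumin ought to move it, yet the peak can stay put, possibly because scarcer proteins of similar size also grip the drug.

DNA repair assays offer another example. Repair is scored by restored cutting with the enzyme PstI, but unrepaired DNA can break into matching pieces when PstI nicks one strand and a repair nuclease nicks the other. Leaving out that nuclease hides the background.

Each readout pools different things under the name of the one being sought.

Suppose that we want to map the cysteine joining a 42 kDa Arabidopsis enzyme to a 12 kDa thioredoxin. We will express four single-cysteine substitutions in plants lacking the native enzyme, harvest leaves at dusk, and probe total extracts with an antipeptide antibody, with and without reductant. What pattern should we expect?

The hope is that one substitution erases a 54 kDa band. But the abundant Rubisco large subunit occupies that region too. Like the plasma peak without albumin, a band may survive the loss of its supposed source, and we would wrongly dismiss the linking cysteine. Reduced lanes, like the nuclease-free repair control, could conceal the problem.

That last possibility is a peculiarity of leaf blots: nonspecific antibody signal at Rubisco can rise when reductant is left out. The mechanism is unknown and the evidence too narrow to predict its strength with this antibody. Be prepared, though, for a reductant-sensitive band in all four variants, and suspect Rubisco first.

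Include the parent knockout, unreduced, on the same membrane, and superimpose the antibody image on a total protein stain. If the knockout retains a band shaped like Rubisco, that signal is off-target. A real complex could still lie beneath it, so deplete Rubisco and repeat the comparison before assigning any cysteine.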